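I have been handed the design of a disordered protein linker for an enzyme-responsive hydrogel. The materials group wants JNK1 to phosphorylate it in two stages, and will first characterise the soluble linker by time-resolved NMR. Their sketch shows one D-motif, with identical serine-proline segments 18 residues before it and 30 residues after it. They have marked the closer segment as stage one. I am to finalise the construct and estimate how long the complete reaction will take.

My first concern is which side of the motif each site occupies. The closer site is upstream, so I expect it to be very slow and perhaps never finish, probably because the chain has to double back into the active site. I will put both sites downstream.

Could I then create two stages by placing them at 15 and 40? I doubt it. Within about 13 to 43 residues, distance does little, and identical segments should fill at similar rates. The separation has to come from sequence. I will use serine for stage one and threonine for stage two, each followed by proline. I will keep the flanks matched so that they cannot override serine's advantage.

After assigning peaks with alanine mutants, I will fit p(t) = 1 − exp(−kt). The late site should reach 95% at about 3/k_slow, which gives my incubation time. The ratio k_fast/k_slow will tell me how distinct the stages are.

Reports from different labs are mixed, and my linker is a new scaffold. I will check an acceptor-exchanged version and remeasure in the gel.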